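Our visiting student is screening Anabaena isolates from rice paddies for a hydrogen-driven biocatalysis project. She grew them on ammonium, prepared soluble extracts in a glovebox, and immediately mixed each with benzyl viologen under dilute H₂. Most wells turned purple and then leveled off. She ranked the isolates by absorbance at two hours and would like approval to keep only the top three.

Keep all the isolates for now. Crude extracts can stop accumulating reduced dye early despite glovebox handling, so this ranking may reflect when each reaction stalled. Have her desalt the extracts anaerobically, then supplement them with freshly dissolved reduced glutathione to 2.5 mM. Together, these steps can prolong the reaction and roughly double its best rate. She should then rank the steepest 30-minute slopes per milligram of desalted protein. Support comes from just one species, so she should check one isolate untreated, after desalting, and after both steps before rescreening.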